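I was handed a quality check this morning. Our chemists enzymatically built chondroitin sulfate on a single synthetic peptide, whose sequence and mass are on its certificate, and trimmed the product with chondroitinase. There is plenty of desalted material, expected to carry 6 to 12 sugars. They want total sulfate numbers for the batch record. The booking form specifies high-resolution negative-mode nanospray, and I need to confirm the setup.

I should keep negative mode as booked. I would choose positive-only acquisition for unknown glycopeptides, since HCD could identify them while gentle MS1 appears to retain most sulfate. Here the peptide is already certified, so poor sequencing in negative mode costs me nothing.

I will spray gently, convert the intact ions to neutral monoisotopic masses, and subtract adducts and the peptide. After removing 993.2809 for the hexasaccharide and 379.1115 per additional disaccharide, I will divide by 79.9568. I will accept integer counts whose compositions match within 10 ppm.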